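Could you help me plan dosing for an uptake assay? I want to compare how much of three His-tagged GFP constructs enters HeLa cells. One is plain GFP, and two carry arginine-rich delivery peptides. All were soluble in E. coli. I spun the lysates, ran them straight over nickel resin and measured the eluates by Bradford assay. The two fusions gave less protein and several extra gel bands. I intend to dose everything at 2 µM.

Repurify first, or Bradford dosing will count contaminants as fusion. Cationic fusions often bind nickel poorly, possibly through tag masking. Before centrifuging, mix lysate with 0.2% sarkosyl for 15–18 hours at room temperature, and include 0.2% in the elution buffer. This can greatly improve capture and purity while preserving folding. Evidence covers few proteins, so compare flow-through and wash against an untreated portion by Western blot. Dialyze out the detergent, check aggregation and fluorescence per mole, and calculate doses from total protein multiplied by fractional purity.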